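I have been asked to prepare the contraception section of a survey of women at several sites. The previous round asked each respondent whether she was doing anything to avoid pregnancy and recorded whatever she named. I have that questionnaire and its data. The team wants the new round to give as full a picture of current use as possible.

Most people would first add probes for withdrawal and periodic abstinence, trusting women to volunteer anything obtained at a clinic. That would leave much of the gap untouched. Modern methods go unreported too, and at some sites naming implants and injectables can double their count. Perhaps an old implant does not feel like doing something, though that explanation is untested.

I will therefore have every unmentioned method described to every woman, whatever her first reply. We will use one reference month, fix the categories beforehand and record volunteered and prompted answers separately.

From the weighted shares, my modern gain is the change in modern-only use plus the change in combined modern and traditional use. Under most-effective-method coding, the traditional gain is just the change in traditional-only use, and I expect it to be smaller. Counting every method adds the change in combined use to that side too, so either could lead. I will present both.

Other teams report mixed results, so I will pilot by site and check big jumps against interviewer patterns and insertion or injection dates.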